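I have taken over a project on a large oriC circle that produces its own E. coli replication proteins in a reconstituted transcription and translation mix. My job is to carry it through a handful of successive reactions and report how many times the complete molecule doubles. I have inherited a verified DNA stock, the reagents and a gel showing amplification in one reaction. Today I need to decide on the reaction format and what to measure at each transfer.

The standard choice would be droplets, on the argument that small circles share proteins, copy faster and inevitably overrun a bulk reaction. The flaw is that this treats their supply as fixed. With clean starting DNA, they probably have to arise through breakage and religation. Unmodified bulk transfers leave that route open, but if crowding limits it, a short series can survive without compartments.

First I will look for protein shortages on the complete circle, because a small reporter could mislead me. I will add purified proteins in pools, then one at a time, watching primase and single-stranded DNA-binding protein especially. Weak genes get translation-enhancing N-terminal tags or optimized codons.

I also need inward-facing ter sites around oriC, plus Tus, RecG, RecJ and exonucleases I, III and V. They reduce aberrant products, although smaller circles can still emerge.

The decisive addition is 8% (w/v) dextran 200,000, in the reaction and the surrounding buffer, in every single round. I will shake 10 µl of 50 pM template at 37°C for nine hours, separated from 150 µl of buffer by a 6–8 kDa membrane. A matching series will omit dextran for no fewer than three rounds, since the earliest lanes may be indistinguishable.

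To finish intermediates, I will dilute each sample fivefold in replication buffer with RNase A and the supercoiling and repair enzymes, allowing 15 minutes at 37°C. Then I will measure the full-length supercoiled band against serial standards on 0.5% agarose, expecting some linear and well-bound DNA.

Supercoiled output over input gives the amplification, F. I will dilute the unpurified reaction F-fold into fresh mix and report the sum of log2(F) as total doublings.

Success means stable F and no growing smaller bands. I will also sequence the endpoint for origin mutations. My report should say that gels miss rare deletions, the mechanism is unconfirmed, and longer runs or bigger circles need separate testing.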